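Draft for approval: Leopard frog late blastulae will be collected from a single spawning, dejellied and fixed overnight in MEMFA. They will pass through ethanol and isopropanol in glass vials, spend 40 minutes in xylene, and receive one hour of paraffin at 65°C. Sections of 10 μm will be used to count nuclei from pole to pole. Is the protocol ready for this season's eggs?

Comments: Underfixation would be most readers' first concern, but a night in fixative is ample at this size. I am less sure about giving a solidly packed specimen so little time between alcohol and wax. Liquids can be slow to trade places in compact material, and any pocket that misses one change will also resist the next.

These embryos have a large yolk mass. If it stays underinfiltrated and falls out, your vegetal counts will be too low. Early Xenopus embryos are reported to cut better after overnight xylene, notwithstanding its name for causing brittleness, probably because yolk exchanges solvent slowly. That cause is untested, and the benefit is only suspected for your species, so check it before approval.

1. Give spare siblings 24 hours in 70% ethanol, then an hour each in absolute ethanol and isopropanol.
2. Clear half for 40 minutes and half for 12–16 hours in pure xylene.
3. Infiltrate both for one hour at 65°C, and cut them identically.
4. Compare the fraction of intact sections per embryo, and adopt overnight clearing if it preserves more.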